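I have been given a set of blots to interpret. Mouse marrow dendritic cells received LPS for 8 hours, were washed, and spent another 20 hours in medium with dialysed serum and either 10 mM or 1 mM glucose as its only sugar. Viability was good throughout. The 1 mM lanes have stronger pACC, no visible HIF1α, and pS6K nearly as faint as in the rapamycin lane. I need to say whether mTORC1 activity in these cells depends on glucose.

Bands like these arise when cells run short of fuel. AMPK switches on, phosphorylates ACC and restrains mTORC1, so S6K loses its phosphorylation.

Could the medium be giving me a false picture? That happens when glucose is exchanged for galactose. Activated dendritic cells then respire enough to keep AMPK quiet, and mTORC1 carries on even though HIF1α disappears. But glucose was the only sugar here, and it was simply reduced. This is already the right comparison, and I can read it at face value.

I will normalise each phosphoprotein to its total protein, compare 1 mM with 10 mM within each culture, and use the rapamycin lane as the level for inactive mTORC1. Good viability means that cell death is an unlikely explanation for the faint bands.

Provided the replicates agree, I will write that sustained mTORC1 activity depends on glucose under these conditions. The evidence is the fall in pS6K, and the rise in pACC is consistent with inhibition through AMPK. No additional arm is needed.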